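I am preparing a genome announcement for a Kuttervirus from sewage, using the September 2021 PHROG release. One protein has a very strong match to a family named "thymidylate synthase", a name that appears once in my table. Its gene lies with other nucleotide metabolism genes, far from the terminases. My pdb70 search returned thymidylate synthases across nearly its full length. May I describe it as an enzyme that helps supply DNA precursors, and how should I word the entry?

Yes, you can use the family name and that description.

A strong match becomes misleading when the family itself carries the wrong name. The warning signs are a normally single role appearing twice, neighbors from a different pathway, and structural matches to something else. When these agree, they outweigh any family score. Your release contains a probable example in phrog_800, which is labelled "terminase small subunit" but in Kuttervirus lies away from the terminase pair and resembles deoxynucleoside kinases, in keeping with its neighbors.

Your protein, however, matches thymidylate synthase structures along nearly its whole length, so the structure supports the name. The role occurs once and suits the surrounding genes. Distance from the terminases is irrelevant for an enzyme that has no part in packaging.

Enter the product as "thymidylate synthase", and cite the family, release and structural match. In the text, say that it is predicted to help make thymidine nucleotides for DNA replication, since you have not assayed it. This entry needs no further investigation before submission.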